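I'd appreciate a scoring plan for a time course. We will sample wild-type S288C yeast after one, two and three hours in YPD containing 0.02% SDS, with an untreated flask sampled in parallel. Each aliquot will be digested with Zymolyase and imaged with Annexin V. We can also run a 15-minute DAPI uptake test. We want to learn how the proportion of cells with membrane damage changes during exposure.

Put Calcofluor white on every aliquot after the Annexin V. Digested cells carry Annexin V signal at bud scars regardless of added stress, so an unfiltered curve would contain background at every time point.

In the merged images, sort patches into those on chitin rings and those elsewhere. Only the second group makes a cell positive. It includes patches on chitin spots, which is where SDS damage shows up. At each time, verify that the untreated patches belong mainly to the ring group, and work out the percentage of positive cells in both flasks.

For uptake, use 2 ng/ml DAPI in plain YPD, with SDS, with 20 mM EGTA, and with both. SDS by itself stains only around one cell in ten, although most develop chitin spots by three hours. Adding EGTA brings that to around three in four. It could be stopping calcium-dependent repair or making the detergent harsher, so don't present either as the true wounding rate.

Plot the ring-excluded percentages against time, and show uptake separately as supporting evidence.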